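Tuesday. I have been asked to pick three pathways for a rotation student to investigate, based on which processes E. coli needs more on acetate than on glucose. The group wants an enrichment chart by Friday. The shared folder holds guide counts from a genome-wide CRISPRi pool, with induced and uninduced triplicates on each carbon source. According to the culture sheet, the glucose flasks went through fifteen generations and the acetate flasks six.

Fifteen generations against six is what I need to deal with before ranking anything. Raw log2 fold changes (LFCs) will tend to be larger on glucose. But if depletion plateaus, dividing by generations makes an equally depleted guide look 2.5 times as costly on acetate. Strongly depleted genes cluster by function, so enrichment could turn that artifact into a convincing story about translation. Replicates would all agree.

I'll first plot glucose LFCs against acetate LFCs with a smooth curve. If it is straight with slope 2.5, simple scaling will do. Otherwise, my plan is this:

1. I convert to counts per million, average each medium's uninduced replicates for the baseline b, and discard poorly covered guides.
2. For each induced abundance x, I estimate strain doublings as n = m + log2((x + 0.5)/b), with m set to 15 or 6.
3. I put guides in rows and all six induced samples in columns, then get n* from limma's `normalizeBetweenArrays(N, method="cyclicloess")`. Both media must share the matrix, since the trend lies between them.
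4. I rebuild induced counts as b × 2^(n* − m), restore each sample's read total and round. Uninduced counts stay as they are.
5. I replot before fitting `~ condition * exposure` in DESeq2. A slope near one calls for an induction indicator, or I would correct twice. A slope near 2.5 calls for generations of induction, zero for uninduced, centered and scaled.
6. I test the interaction with `lfcThreshold=1` and adjusted P below 0.05, remembering that the coding sets the threshold's units.

Enrichment can follow once interactions center on zero at every depletion level and ribosomal hits are rare. Guides at the floor in both media stay out.

The correction hasn't been benchmarked, and it would hide a real library-wide shift on acetate. I'll ask for growth rates of individual knockdowns before the student commits to a pathway.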